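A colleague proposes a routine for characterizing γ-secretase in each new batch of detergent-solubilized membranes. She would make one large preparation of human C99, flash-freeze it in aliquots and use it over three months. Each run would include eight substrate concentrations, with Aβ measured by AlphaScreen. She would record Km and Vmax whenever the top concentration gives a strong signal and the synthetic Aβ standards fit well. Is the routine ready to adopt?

Approving a run by its top signal and standard curve is customary, but neither examines the low-substrate reactions on which Km depends. Accounts of at least one assay like hers describe frozen C99 as highly active at saturation yet erratic at low concentrations. Signals do not fall in proportion to dilution, and curves develop lags or steps. The trouble is said to grow with time at −80°C, notably after the first week, which covers nearly all of her schedule. Synthetic peptide is not a dependable stand-in for those samples.

The most valuable change is to use C99 directly after purification. It costs a preparation for each run, but reportedly gives tight replicates and a hyperbolic curve.

She also needs to allow for leftover C99, which competes with Aβ if their common N-terminal antibody is in short supply. One option is to dilute until C99 is under 5 nM and put the same amount in the standards. For a 3 µM reaction that means over 600-fold, so Aβ may drop out of the linear range of about 0.25–20 nM for synthetic standards. She should then use a smaller dilution and redetermine the range at that C99 level.

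When a frozen aliquot is unavoidable, she should qualify it as follows.

1. Set up the lowest of the eight concentrations in triplicate, alongside inhibitor blanks.
2. Make three twofold dilutions, giving the linear Aβ range priority over the 5 nM C99 target.
3. Read each against C99-matched standards, subtract the blank and correct for dilution.
4. Reject the stock unless replicates agree and all three dilutions give the same answer within replicate error.
5. Treat a passing stock as provisional, and compare it once with fresh C99 before reporting Km.

If new C99 misbehaves too, she should look for aging Aβ solutions or fading enzyme activity.

I recommend that she revise the routine and test membrane batches together on days when she purifies C99.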